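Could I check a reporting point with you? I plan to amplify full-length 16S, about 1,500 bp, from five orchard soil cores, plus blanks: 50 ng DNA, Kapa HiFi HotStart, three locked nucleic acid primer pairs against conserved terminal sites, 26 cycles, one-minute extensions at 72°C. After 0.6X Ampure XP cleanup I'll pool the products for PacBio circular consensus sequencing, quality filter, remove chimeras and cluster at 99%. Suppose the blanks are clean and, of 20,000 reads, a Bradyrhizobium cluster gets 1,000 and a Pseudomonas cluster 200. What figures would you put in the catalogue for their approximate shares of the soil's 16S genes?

Let's start with the arithmetic: 1,000 out of 20,000 is 5%, and 200 out of 20,000 is 1%. Now we ask whether anything between soil and sequencer would seriously distort those shares.

Could PCR favour shorter genes, so that we end up measuring length? Our Bradyrhizobium amplicon should be roughly 50 bases shorter than the Pseudomonas one, a difference of about 3%. To create even a twofold bias over 26 cycles, we need nearly 3% more amplification in every cycle. That could happen if the polymerase were running out of time, but a minute is ample for Kapa HiFi to finish either product. Both also sit well above the 0.6X bead cutoff, and both are short enough for many PacBio passes. Length bias matters for markers that vary by hundreds of bases, but here it should be small.

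What about primer matching? Locked nucleic acids sharpen mismatch discrimination, so we might miss some lineages and shrink our denominator. However, both genera generally match the usual conserved terminal sites, and we would have to miss half the soil's 16S genes to double these shares. Missing a tenth would only turn a true 4.5% into 5%, which is tolerable for an approximate figure.

We might also be tempted to correct for copy number, since Pseudomonas usually carries several ribosomal operons and Bradyrhizobium one or two. That would matter if we were counting cells. We are counting genes, so every copy belongs in the total.

Taking the 20,000 as the reads left after filtering and chimera removal, we would enter about 5% for the Bradyrhizobium cluster and about 1% for the Pseudomonas cluster. We would label them as amplicon-based relative 16S gene abundances for 99% clusters across the pooled cores, with no length or copy number correction.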